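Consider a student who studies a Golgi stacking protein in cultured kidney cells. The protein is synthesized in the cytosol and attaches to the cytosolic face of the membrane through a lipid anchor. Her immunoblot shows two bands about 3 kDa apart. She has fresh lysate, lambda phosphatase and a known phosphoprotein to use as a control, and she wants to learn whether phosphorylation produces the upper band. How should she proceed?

A blot reveals phosphorylation through a digest only if the enzyme can reach the phosphate and its removal changes how the protein runs. With N-glycosylated proteins, including many Golgi residents, one of those conditions can fail. Their doublets sometimes merge only after PNGase F and phosphatase together, so you would test the deglycosylated form before trusting a negative result, even with a good control.

Now look at where her protein lives. N-glycans are added inside the ER, and this protein stays on the cytosolic side throughout its life. It has no N-glycans, so a plain phosphatase experiment is the right one.

First, she makes sure that the lysate contains protease inhibitors and is free of phosphatase inhibitors and EDTA. Second, she adds the control phosphoprotein, the reaction buffer and the manganese that the enzyme requires. Third, she divides the mixture among three tubes. One receives no enzyme, one receives phosphatase, and one receives phosphatase with its inhibitors. Fourth, she incubates them together, typically for 30 minutes at 30 °C. Fifth, she stops the reactions with sample buffer and runs them in adjacent lanes on a gel that clearly separates the pair.

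When she reads the blot, she checks that the control shifted and then looks at her own protein. If the upper band has joined the lower one, the remaining band should hold roughly the signal of both, because destruction of the upper form would also leave a single band. The inhibitor lane should still show two. That pattern means phosphorylation probably explains the doublet, and she can confirm it with site mutants or mass spectrometry.

If the pair is unchanged, she reports that and turns to explanations such as cleavage or alternative initiation, bearing in mind that some phosphates resist digestion. Neither outcome calls for PNGase F.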